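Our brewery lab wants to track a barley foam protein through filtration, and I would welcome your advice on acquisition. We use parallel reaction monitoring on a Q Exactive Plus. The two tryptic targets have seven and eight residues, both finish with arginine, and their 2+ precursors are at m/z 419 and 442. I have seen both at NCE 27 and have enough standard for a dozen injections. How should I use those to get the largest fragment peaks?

Fragment peaks come from ions that form in the collision cell and survive it. Short peptides like yours split easily, so excess energy probably just destroys their products. NCE 27 delivers a direct collision energy near 21 here, roughly double the usual best of 10-12.

Spend your first injection at direct energy 10, the lowest available, and move upward by 2 until fragment areas clearly decrease. They may decrease immediately, in which case use 10 and note that it is the instrument limit. Evidence for this range is modest, so follow each peptide's own curve.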